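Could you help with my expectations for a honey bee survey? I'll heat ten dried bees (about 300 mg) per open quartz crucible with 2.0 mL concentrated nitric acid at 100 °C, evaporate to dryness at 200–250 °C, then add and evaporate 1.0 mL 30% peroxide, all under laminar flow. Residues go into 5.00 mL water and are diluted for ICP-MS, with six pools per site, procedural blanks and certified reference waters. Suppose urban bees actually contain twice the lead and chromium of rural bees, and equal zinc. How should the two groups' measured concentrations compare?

The step that stands out is taking an open digest to dryness at 200–250 °C and then recovering it in water, since metal could either escape or stay behind in the crucible.

Escape would matter for mercury and possibly selenium, but lead, zinc and chromium form essentially involatile salts and oxides under these conditions. Lead and zinc losses belong mainly to dry ashing, hundreds of degrees hotter. Chromium can leave as chromyl chloride, but that needs chloride and strongly oxidizing, dehydrating conditions such as fuming perchloric acid, which your digest does not provide.

Incomplete redissolution is more plausible, because drying can leave poorly soluble oxides and phosphates, particularly of chromium and lead. That would push absolute concentrations down. To erase a twofold difference, though, urban recovery would have to be half of rural recovery. Both groups supply the same mass of much the same tissue and receive the same treatment, so they should lose similar fractions. For illustration, 80% recovery turns true values of 0.6 and 0.3 mg/kg into 0.48 and 0.24, leaving the ratio intact. Reference waters do not test this recovery, so if you also need accurate absolute values, take the residues up in dilute nitric acid and digest a tissue reference material.

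There should be enough signal. At an illustrative 0.3 mg/kg, 300 mg of bees gives 18 µg/L in 5.00 mL, which remains comfortably measurable after tenfold dilution. Laminar flow limits contamination that might compress the ratio, and your procedural blanks account for what the reagents and crucibles add.

Expect the urban bees to read roughly twice as high for lead and chromium, with zinc about equal. Six pools per site should resolve a doubling if scatter between pools is around 30% or less.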